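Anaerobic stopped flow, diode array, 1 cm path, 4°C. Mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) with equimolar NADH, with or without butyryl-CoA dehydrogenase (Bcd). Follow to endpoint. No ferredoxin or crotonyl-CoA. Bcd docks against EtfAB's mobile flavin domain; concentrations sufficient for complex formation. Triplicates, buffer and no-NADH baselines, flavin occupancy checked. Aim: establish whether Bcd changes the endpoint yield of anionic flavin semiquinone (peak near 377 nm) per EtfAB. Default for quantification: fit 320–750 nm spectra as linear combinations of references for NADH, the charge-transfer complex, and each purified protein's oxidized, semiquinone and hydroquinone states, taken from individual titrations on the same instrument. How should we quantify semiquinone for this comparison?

Your fit would work if each species had the same spectrum in the mixture as in its reference titration. The obvious overlaps are covered: NADH absorbs into the 377 nm region, the charge-transfer complex adds a broad band, and Bcd brings its own flavin, but each has a reference. Occupancy checks secure the denominator, and following to endpoint removes differences in rate.

The harder question is whether references from separate proteins survive complex formation. Bcd docks against the mobile domain carrying the very flavin that stabilizes the anionic semiquinone. Changing that flavin's contacts and solvent exposure can change its band shape and extinction coefficient, and this would happen in only one arm of your comparison. For illustration, a 15% fall in extinction could read as roughly 15% less radical with no change in yield.

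Would your controls reveal that? The no-NADH baseline shows how docking affects oxidized flavin, but contains no semiquinone. Good residuals would not settle it either, since an amplitude change is absorbed into the fitted concentration and similar flavin spectra can compensate for small shifts. Titrating the complex would give more relevant spectra, but with three flavins sharing electrons, you would still need an independent radical concentration. The perturbation may be small, but nothing in the design bounds it.

Electron paramagnetic resonance (EPR) supplies that concentration, because its integrated signal counts spins independently of optical extinction. It does count any Bcd radical too, so the total needs assigning. Linewidth and the neutral radical's absorbance around 550–650 nm help distinguish neutral from anionic semiquinone, although an anionic Bcd contribution would leave you with a yield for the whole complex.

I would therefore quantify by EPR on matched anaerobic endpoint samples, with and without Bcd, double-integrating against a spin standard and normalizing to EtfAB. Use nonsaturating power, and freeze rapidly from 4°C to limit electron redistribution. Keep the diode-array fit for kinetics and radical assignment, and let the spin counts decide whether the yield changes.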